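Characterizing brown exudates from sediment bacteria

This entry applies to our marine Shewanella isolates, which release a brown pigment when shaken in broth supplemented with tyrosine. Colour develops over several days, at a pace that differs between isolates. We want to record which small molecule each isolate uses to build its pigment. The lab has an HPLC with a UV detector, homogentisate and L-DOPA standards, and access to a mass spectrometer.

Collect each isolate when its broth first shows brown. This matters more than any instrument setting, because free homogentisate can be nearly gone from a culture that is still darkening.

1. Follow a pilot culture by eye or by the absorbance of filtered supernatant at 400 nm. Each isolate has its own onset, so a shared harvest hour will miss some.
2. Sample a fresh culture before, at and after onset, at intervals of 12 hours or less. If you can afford only one sample, take it at first colour without delay. Half a day can remove most of the signal, probably through oxidation, while polymerization keeps adding colour.
3. Spin at 16,000 × g for 10 minutes to remove cells. Add 100 µL of glacial acetic acid per mL of supernatant, spin again and store at −20°C. Acid and cold slow oxidation, but cannot recover what has already reacted.
4. Dilute threefold in 10 mM acetic acid and pass through a 0.45 µm filter to protect the column.
5. Inject 20 µL onto a C18 column (4.6 × 250 mm, 5 µm). Elute with 90% 10 mM acetic acid and 10% methanol at 1 mL/min.
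6. Monitor homogentisate at 290 nm and L-DOPA at 260–280 nm. Homogentisate elutes near 8.7 minutes, but columns differ, so use your own standards.
7. Confirm peaks by spiking or by negative-ion electrospray, at m/z 167 for homogentisate and 196 for L-DOPA, because other broth components can co-elute.
8. If brown broth lacks homogentisate, sample earlier before excluding pyomelanin. L-DOPA alone proves little, as unpigmented cultures can contain it.
9. Compare an unpigmented relative to connect precursor and pigment. The strongest evidence is that deleting *hppD* removes both homogentisate and colour, and complementation restores both.

This timing comes mainly from one *Aeromonas* strain with defective homogentisate breakdown, so run the full time course on your first *Shewanella* cultures.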